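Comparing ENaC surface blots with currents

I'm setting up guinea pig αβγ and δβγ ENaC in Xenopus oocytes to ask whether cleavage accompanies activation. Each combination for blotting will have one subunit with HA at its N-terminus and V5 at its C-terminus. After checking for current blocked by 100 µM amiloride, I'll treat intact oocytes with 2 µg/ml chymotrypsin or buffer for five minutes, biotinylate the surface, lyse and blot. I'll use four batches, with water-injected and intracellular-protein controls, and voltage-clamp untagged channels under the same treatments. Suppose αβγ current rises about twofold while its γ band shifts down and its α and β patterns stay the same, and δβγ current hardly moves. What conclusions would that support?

Your blots and currents come from different constructs, so the first thing to weigh is whether the tags change the protease response. To mislead you, they would have to create or conceal a cleavage event. Both ENaC termini are cytoplasmic, whereas chymotrypsin acts on the extracellular domain of an intact oocyte's channels. Tags could affect trafficking or baseline gating, but each construct is compared with its own buffer control, and you are checking that it forms amiloride-sensitive channels. A tag-created γ cut is much less likely than the well-established cleavage of γ near its inhibitory tract.

The two methods also sample channels differently. Biotinylation reports surface subunits whether or not they conduct, while current is weighted by open probability. That difference does not cancel, so you cannot convert the fraction cleaved into a fold activation. It would not produce a treatment-dependent band shift, though, and your intracellular-protein control checks that you are looking at the surface pool.

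Finally, αβγ and δβγ may start at different open probabilities. If δβγ is already mostly open, it could be cleaved with little room for its current to rise. That is plausible and limits the explanation, but the functional difference remains.

With clean controls, you can conclude that chymotrypsin activates guinea pig αβγ about twofold and that cleavage of surface γ accompanies this, with no detectable additional cleavage of α or β. That fits γ cleavage driving activation, although causation would need cleavage-site mutants. You can also conclude that replacing α with δ largely removes the current response under these conditions. Whether δβγ is cut must come from its own blots: a γ shift would mean cleavage without appreciable activation, an unchanged full-length band would suggest protection from cleavage, and an already shortened band in buffer would suggest prior processing.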